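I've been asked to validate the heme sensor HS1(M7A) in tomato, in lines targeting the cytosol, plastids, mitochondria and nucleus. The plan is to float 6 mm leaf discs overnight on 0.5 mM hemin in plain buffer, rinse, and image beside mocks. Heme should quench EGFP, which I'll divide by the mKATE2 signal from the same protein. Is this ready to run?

Uneven brightness between lines is the obvious worry, but the built-in mKATE2 reference is there to handle that.

I'm less easy about putting a reagent outside a structure and expecting an effect deep within. If it can't get in, a perfectly responsive target looks inert. Peroxide does this with folded proteins: it readily oxidises exposed cysteines, yet can leave buried pairs unbonded for days, probably because the fold shuts it out.

My hemin faces cuticle, walls and membranes. If little crosses, I'll underestimate the response and might discard good lines. In Nicotiana benthamiana discs, hemin without surfactant can leave even the cytosolic ratio unchanged, probably through poor uptake. Labs' results are mixed, and for tomato this is only a suspicion, so I need to check.

I'll add treatments that work through the leaf's own heme synthesis. Age-matched discs will get the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness. Others will get the inhibitor gabaculine at 0, 125, 250 and 500 µM for 24 hours. A response to ALA but not hemin would point to delivery. Nuclei barely respond in the species tested, so I'll judge the cytosol, plastids and mitochondria, where ALA should lower the ratio and gabaculine should raise it.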